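Eight weeks at 4 °C, followed by a greenhouse, can leave wheat badly infected with bunt fungus even though the same line resists it outdoors. The long chill probably undermines certain resistances. What I take from this reading is that an organism's defeat under contrived conditions may say little about its performance in natural ones.

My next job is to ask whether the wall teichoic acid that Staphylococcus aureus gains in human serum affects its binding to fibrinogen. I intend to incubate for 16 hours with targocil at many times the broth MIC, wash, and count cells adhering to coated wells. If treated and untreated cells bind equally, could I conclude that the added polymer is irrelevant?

My only evidence that the treatment works would come from conditions I am not using, and such evidence tends to overstate susceptibility. Broth corresponds to the greenhouse, serum to the field, and targocil to the fungus. I could be comparing two polymer-rich populations and calling their likeness a discovery.

The wheat only tells me where to look, and I see no shared mechanism. The particular fact is that non-replicating S. aureus in serum still gains D-alanylated teichoic acid with export targeted by 128 µg/ml targocil. Inhibitors of TarO, the first step, stop the gain, for reasons still unknown. So equal binding would tell me very little.

I will add separate cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, and confirm viability. From equal cell numbers I will measure polymer on alcian blue gels and D-alanine enzymatically, comparing binding only where both remain at the broth baseline.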